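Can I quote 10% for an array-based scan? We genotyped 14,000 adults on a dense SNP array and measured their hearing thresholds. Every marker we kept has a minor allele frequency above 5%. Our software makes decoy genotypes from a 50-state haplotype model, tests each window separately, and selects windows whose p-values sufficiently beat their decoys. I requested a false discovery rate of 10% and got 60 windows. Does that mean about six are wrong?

Best answer: It could be more. Your decoys are hidden Markov model knockoffs, which can exceed the target when paired with marginal p-values, even with 50 states and only common variants. Null windows probably borrow more signal from causal neighbors than their decoys do.

Rerun with sequential knockoffs: regress each marker on nearby markers outside its tightly linked cluster and their existing knockoffs, then add permuted residuals to the fit. The evidence is limited to simulations, so validate generator and score together. Simulate hundreds of traits on your genotypes, and quote six only if selected windows lacking causal variants average 10% or less.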